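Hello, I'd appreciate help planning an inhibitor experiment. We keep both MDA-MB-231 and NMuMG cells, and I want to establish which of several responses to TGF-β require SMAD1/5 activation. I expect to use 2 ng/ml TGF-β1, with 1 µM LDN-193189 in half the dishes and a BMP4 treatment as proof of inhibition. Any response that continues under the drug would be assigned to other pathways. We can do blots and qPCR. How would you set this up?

I would change the inhibitor treatment before assigning anything. Both of your lines keep part of their TGF-β-induced phospho-SMAD1/5 in 1 µM LDN-193189, even though the same dose blocks the BMP4-induced signal. Your control would look convincing, and a response sustained by the remainder could end up in the wrong category.

First, make your main treatment a mixture. For MDA-MB-231, use 1 µM LDN-193189 with 0.25 µM SB-431542. For NMuMG, use 1 µM LDN-193189 with 0.125 µM SB-431542. TGF-β reaches SMAD1/5 through TGFBR1, which activates ACVR1, and the mixture acts on both receptors. It clears the detectable SMAD1/5 response while leaving SMAD2 phosphorylation largely in place.

Second, hold to those concentrations and to your 2 ng/ml of ligand. SB-431542 is only relatively selective between the two arms, and at 10 µM you would lose both.

Third, pretreat dishes with vehicle, LDN-193189 alone or the mixture, keeping the solvent equal. Split each group into stimulated and unstimulated dishes. Your BMP4 treatment can stay as a check on the drug stock.

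Fourth, collect protein an hour after stimulation, whenever your other measurements fall. Phospho-SMAD1/5 is highest at about that time and then subsides even in uninhibited cells. With the mixture, you should see no TGF-β-dependent increase in that band and a clear increase in phospho-SMAD2.

Fifth, use your qPCR to check the consequences. Expect the mixture to cut induction of ID1 and ID3 sharply, while JUNB, a SMAD3 target, is still induced.

Finally, measure each response against the unstimulated dish with the same pretreatment. A response lost under the mixture is a candidate for SMAD1/5 dependence, including one that survived LDN-193189 alone. Assign a response to other pathways only when it persists under the mixture.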